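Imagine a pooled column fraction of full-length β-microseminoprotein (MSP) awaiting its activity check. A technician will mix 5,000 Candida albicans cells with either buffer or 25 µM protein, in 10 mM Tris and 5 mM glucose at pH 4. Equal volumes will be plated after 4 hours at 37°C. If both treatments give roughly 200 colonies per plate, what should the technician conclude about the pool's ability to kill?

A hasty calculation would give zero killing and label the pool worthless, although it may be usable. Purified MSP can look inactive in acidic buffer with no added calcium and still kill when EDTA is supplied, an effect known for strain ATCC 90028 in low-salt buffer.

The right design follows from how colonies arise. A count is approximately N × f × s, where N is the starting cell number, f is the fraction plated, and s is the relative viability after incubation. With N and f held equal, dividing one count by another leaves only the ratio of their viabilities.

1. Call the buffer count B and the protein count P. Then 1 − P/B measures killing by the pool as it stands. It does not measure killing under metal-free conditions, because omitting calcium does not remove metals already present.
2. To reveal killing that needs a chelator, add a tube containing 25 µM MSP and 25 µM EDTA. Call its count X.
3. That tube differs from buffer in two ways, so add another with only 25 µM EDTA. Call its count E. Incubate and plate all four together.
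4. Check that E/B is near one. If EDTA alone kills, reduce it and repeat.
5. Divide X/B by E/B to allow for EDTA's own effect. The additional fraction killed is 1 − X/E.

If that fraction is substantial, test calcium sensitivity by adding 0.5 mM calcium chloride to one rescued mixture and 0.5 mM magnesium chloride to another. At pH 4, calcium abolishes the killing and magnesium does not. Neither this check nor the ratios identify what originally inhibited the pool.

If all four counts match, verify the assay with active material, then examine or replace the pool. If only X falls, retain the pool for chelator-compatible experiments and record that it needs EDTA.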